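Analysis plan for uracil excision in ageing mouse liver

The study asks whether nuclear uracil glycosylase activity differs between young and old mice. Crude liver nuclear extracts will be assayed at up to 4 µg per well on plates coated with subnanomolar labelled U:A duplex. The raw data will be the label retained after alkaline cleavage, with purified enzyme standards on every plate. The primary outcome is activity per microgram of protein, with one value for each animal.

All reactions entering the analysis, standards included, will contain competitor DNA, initially 1 µg/ml herring sperm DNA. Equal protein loading alone would not make the groups comparable. Without competitor, measured excision is expected to be slight and to decline beyond around 0.5 µg, apparently because extract proteins block access to the duplex.

Since neither figure is established for liver, a pilot at 4 µg will fix the lowest competitor concentration that maximizes cleavage while preserving the calibration curve. Wells receiving extract and then excess purified enzyme before alkali must be cleaved as fully as wells receiving only enzyme.

Each plate's standards will be fitted to y = A·exp(−Bx) + C, with y denoting retained label. Sample activity will be x = −ln[(y − C)/A]/B, and near-plateau samples will be diluted and repeated.

Ages will be compared at loads giving proportional activity in both groups. Falling activity per microgram will trigger another accessibility check. Lesion-free duplex must remain intact, and uracil glycosylase inhibitor will indicate the share attributable to UNG.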